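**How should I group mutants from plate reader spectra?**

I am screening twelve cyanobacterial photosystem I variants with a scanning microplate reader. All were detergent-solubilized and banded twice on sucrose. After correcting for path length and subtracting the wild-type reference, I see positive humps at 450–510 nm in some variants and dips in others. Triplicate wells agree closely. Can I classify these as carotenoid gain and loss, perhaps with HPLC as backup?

Hold off until you know which signals survive another gradient. Twice-banded complexes can still carry differing amounts of loose carotenoid. A variant with more than your reference shows a hump, and one with less shows a dip, on any instrument. Replicate wells share that carryover, and HPLC extracts it along with the integral pigments.

Keep your current scans. Mix each remaining sample with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Load onto 10–30% sucrose in that buffer and spin at 240,000 × g for 12 hours in swinging buckets, including wild type in every run. Stronger detergent could strip integral pigments.

Read the same oligomeric band against matched blanks. Scale each spectrum by its chlorophyll count divided by its 550–750 nm area, subtract the wild type from the same stage, and superimpose each variant's two curves.

Classify only features that stay constant and exceed the scatter between wild-type preparations, then confirm them by HPLC of the repurified material. If the red difference moves too, suspect damage or free chlorophyll. Evidence for how many gradients suffice is thin, so rerun anything still shrinking.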